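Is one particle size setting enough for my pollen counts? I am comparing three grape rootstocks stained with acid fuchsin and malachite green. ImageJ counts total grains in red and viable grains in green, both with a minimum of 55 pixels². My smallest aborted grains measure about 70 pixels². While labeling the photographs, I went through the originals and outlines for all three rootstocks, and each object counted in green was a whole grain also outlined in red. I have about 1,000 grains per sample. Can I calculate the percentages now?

Yes, keep 55 pixels² in both channels and go ahead. For each sample, add up the counts across its images and report 100 × green total / red total.

A shared minimum causes trouble when viable grains carry little fuchsin-positive blobs, probably cytoplasm forced out during staining. Those show only in green, so they increase the numerator while leaving the denominator alone. In such material, you would keep the red minimum low and lift the green minimum to just under the smallest real viable grain.

However, you have already seen that every green object is a whole grain with a red counterpart, in all three rootstocks. There are therefore no extra particles for a higher green minimum to remove. Your cutoff also sits comfortably below the smallest aborted grains, so it keeps them in the total. A second cutoff would gain you nothing.

Make the routine comparison with a few hand-counted fields per rootstock, and describe the result as viability by staining, since you have not measured germination.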